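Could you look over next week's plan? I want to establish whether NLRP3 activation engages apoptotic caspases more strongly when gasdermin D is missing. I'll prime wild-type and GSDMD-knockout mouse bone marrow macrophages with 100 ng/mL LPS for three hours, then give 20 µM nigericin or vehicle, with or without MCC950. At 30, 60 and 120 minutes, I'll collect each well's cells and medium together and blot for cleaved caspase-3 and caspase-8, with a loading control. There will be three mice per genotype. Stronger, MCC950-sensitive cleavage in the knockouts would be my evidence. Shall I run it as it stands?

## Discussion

My first concern is whether the sampling catches both forms of death. After three hours of LPS, 20 µM nigericin should assemble ASC specks within tens of minutes, and many wild-type cells will lyse within the hour. Without gasdermin D, cells stay intact longer, allowing ASC to engage caspase-8 and caspase-1 to feed into caspase-3 activation. I expect that to take tens of minutes to a couple of hours, so 30, 60 and 120 minutes should cover it.

Could unequal recovery manufacture the difference? If most wild-type cells spill their contents, a blot of lysate alone would lose much of their cleaved caspase. Collecting cells and medium together removes that bias and also recovers released loading control. Dilution and any serum protein could reduce sensitivity, but should affect both genotypes similarly.

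Nigericin also disturbs ion gradients independently of NLRP3, so I wonder about direct toxicity. Two hours is short for that to dominate, and the MCC950 arm would expose it as cleavage that persists despite inhibition. The primed vehicle wells cover anything caused by LPS alone. Knockout cells may eventually undergo secondary lysis, but their contents will be collected as well.

Stronger cleavage might simply reflect longer survival in the knockouts. That would still answer the question, which asks whether these caspases are engaged more strongly and makes no claim that gasdermin D inhibits them directly. Three mice per genotype would be thin for a subtle shift, but I expect a severalfold difference, which independent cultures should show consistently.

I am fairly confident that the design supports the intended conclusion, and I would run it as it stands.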